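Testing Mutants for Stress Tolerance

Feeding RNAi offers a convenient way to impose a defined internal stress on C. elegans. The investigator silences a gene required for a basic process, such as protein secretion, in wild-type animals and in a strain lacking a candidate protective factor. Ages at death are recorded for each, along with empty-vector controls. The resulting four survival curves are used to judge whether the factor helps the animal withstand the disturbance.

The most consequential choice is the strength of knockdown. Conventional induction with 1 mM IPTG suits experiments meant to abolish a function. In a tolerance test it can produce a false negative, probably because protective pathways compensate only for partial loss.

Induction is therefore titrated for every clone. Cultures receive 0.1, 0.25 or 1 mM IPTG at a constant density and for a constant period of 2–4 hours. Plate concentrations are matched provisionally, and feeding starts at late L4. A useful dose shortens wild-type life by around 15–20%, whereas a loss approaching 40% may conceal sensitivity. These guides rest on narrow evidence, and carrying two doses into the main experiment checks them.

For each genotype, fractional loss is calculated as 1 − (mean lifespan on RNAi / mean lifespan on identically induced empty vector). Treated genotypes are also compared by log-rank test, and qRT-PCR verifies comparable silencing. Even at a suitable dose, a sensitive mutant may live only about a tenth less than wild type. Early, overlapping deaths call for weaker induction, while no response calls for stronger induction.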